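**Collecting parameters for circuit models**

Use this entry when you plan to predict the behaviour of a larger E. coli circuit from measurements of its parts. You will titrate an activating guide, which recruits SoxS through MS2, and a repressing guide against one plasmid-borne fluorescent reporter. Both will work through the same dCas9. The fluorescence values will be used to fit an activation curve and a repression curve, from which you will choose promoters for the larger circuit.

Put both guides on one MS2 scaffold design, and validate the pair before fitting anything. If the repressor is a plain sgRNA, activation of the shared reporter is very weak even without repressor induction. Inducing it also cuts activation independently of its target. A fit would misread these effects as a feeble activator and as repression at the binding site, and your promoter choices would inherit both errors.

1. **Match the scaffolds.** This restores activation and removes targetless interference. The b2 scaffold with a single 3′ MS2 hairpin works, together with strong MCP-SoxS expression.
2. **Assign roles by location.** Activate from 81 bases upstream of the transcription start, and repress from downstream of the promoter. The downstream guide represses despite carrying an activator.
3. **Prepare a reporter without the repression site.** Different labs obtain different results, so you need local evidence that the guides act as your model assumes.
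4. **Measure four conditions in each circuit.** Induce neither guide, each separately and both, because the two possible faults appear in different comparisons.
5. **Examine the reporter without the site.** Inducing the repressor should not reduce its activation. Any reduction cannot be repression at that site and must not be fitted as such.
6. **Compare the circuits with only the activator induced.** A large shortfall in the complete circuit would distort your estimate of maximum activation.
7. **Titrate and fit the validated pair.** Measure repression afresh, since values obtained with plain sgRNAs may not apply to scaffolded guides.
8. **Repeat the checks in the larger circuit.** The problem and its remedy are established in small circuits in one strain, and designs with many guides remain an open question.

An existing mixed pair can stay if it passes steps 5 and 6. Otherwise, rebuild it with matched scaffolds, retest it, and choose promoters only from the new curves.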